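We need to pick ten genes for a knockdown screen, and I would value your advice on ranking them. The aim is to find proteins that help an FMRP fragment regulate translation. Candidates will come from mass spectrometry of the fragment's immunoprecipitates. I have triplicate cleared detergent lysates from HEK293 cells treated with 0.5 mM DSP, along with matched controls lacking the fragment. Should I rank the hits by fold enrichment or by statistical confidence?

Either ranking could mislead you, because 0.5 mM DSP may already have pelleted most of your bait together with its partners. Settle that first. Solubility can require around 100-fold less crosslinker, roughly 1–10 µM, which is well beyond a couple of halvings. Expose new cultures for 30 minutes at room temperature to 10 µM, flanked by doses from 0.5 to 100 µM and a solvent control. Examine both fractions by western blot, since this range may not transfer to your construct. Remake the triplicates at the highest dose retaining control-level solubility, then shortlist proteins reproducibly enriched over identically treated bait-free cells.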